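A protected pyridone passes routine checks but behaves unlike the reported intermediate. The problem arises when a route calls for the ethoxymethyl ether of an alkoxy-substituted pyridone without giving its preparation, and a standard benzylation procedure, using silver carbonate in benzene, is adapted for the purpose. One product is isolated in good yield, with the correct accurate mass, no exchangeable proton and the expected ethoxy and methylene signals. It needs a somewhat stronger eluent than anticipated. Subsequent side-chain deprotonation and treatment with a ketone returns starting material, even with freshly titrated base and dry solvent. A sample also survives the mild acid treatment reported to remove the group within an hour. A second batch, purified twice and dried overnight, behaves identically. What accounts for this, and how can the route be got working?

The product is most likely the N-ethoxymethyl pyridone, whereas the route needs the O-isomer. Silver carbonate in benzene favours oxygen with benzyl halides, but with chloromethyl ethyl ether an alkoxy pyridone can react entirely on nitrogen. Both isomers have the same mass and similar proton signals. The N-isomer, however, is more polar and much harder to cleave with acid. It can also give the usual anion colour yet fail to add to a ketone, probably because the pyridone stabilises the anion too much, so further purification or drying cannot help.

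Carbon NMR on the existing sample should settle it. The methylene appears near 90 ppm between two oxygens, but around 70 to 80 ppm between nitrogen and oxygen. In HMBC, an N-methylene correlates with both ring carbons flanking nitrogen, while an O-methylene reaches only one ring carbon. A strong IR band near 1650 cm⁻¹ supports the pyridone.

To obtain the O-isomer, omit the silver and use DMF, since less polar solvents, even dichloromethane, can favour nitrogen. Try 20 to 50 mg at about 0.3 M in dry DMF with DIPEA (2 equiv), slowly adding fresh chloromethyl ethyl ether (3 equiv, in a hood, treating it as a carcinogen), and stir at room temperature for about 3 hours. Expect some N-isomer to separate off. Selectivity depends on the substrate, so check crude ratios by NMR and vary solvent polarity first if they are poor. Heat or acid can move the group to nitrogen, so sample early and again later, and quench promptly with bicarbonate. Look for the faster spot, use silica treated with triethylamine and avoid aged deuterochloroform, which can destroy the O-isomer. Before committing the batch, confirm that mild acid cleaves it, that base followed by deuterated methanol labels the side chain and that a small portion adds to the ketone.

If selectivity stays poor, ask the authors for their procedure or switch to the O-benzyl or O-4-methoxybenzyl ether, for which silver carbonate is more dependable. Check that the replacement tolerates the metalation and can be removed later. The existing batches may be recyclable with stronger acid, but test a little first because the ring alkoxy group could also be cleaved.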